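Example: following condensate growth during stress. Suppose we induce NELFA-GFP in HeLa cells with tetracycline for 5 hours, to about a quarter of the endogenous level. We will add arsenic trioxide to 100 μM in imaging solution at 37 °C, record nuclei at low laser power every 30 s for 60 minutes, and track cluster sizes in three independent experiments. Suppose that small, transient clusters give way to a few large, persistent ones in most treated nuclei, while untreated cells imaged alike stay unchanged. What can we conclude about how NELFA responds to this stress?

If this result turned out to be misleading, the likeliest culprit would be something that acts only together with arsenic, since your untreated cells could not reveal it.

One candidate is the reporter. Extra protein or a GFP tag could push NELFA over a condensation threshold that it only approaches during stress. But you are adding about a quarter of the endogenous amount, so total NELFA rises only to roughly 1.25 times normal. The native protein would have to sit very close to that threshold for this to create the response. Expression will vary between cells, so seeing the change in most nuclei, including dim ones, argues against it. The tag might shift sizes or timing, but is unlikely to cause the whole transition.

Another is that arsenic weakens antioxidant defences, making otherwise harmless illumination damaging. About 120 low-power exposures is a modest dose, though, whereas 100 μM arsenic trioxide is a strong stress in its own right. Light is unlikely to be the main driver, and a treated field viewed only at 60 minutes would show this easily.

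Finally, bleaching could hide small clusters and make the population seem to coarsen. That would also affect your untreated nuclei, and it could not produce large, bright, persistent clusters.

You can conclude that this arsenic stress shifts NELFA-GFP, at near-normal total NELFA levels, from small, short-lived clusters into a few large, long-lived assemblies within an hour, and that endogenous NELFA probably behaves similarly. Report the onset, growth, cluster numbers and fraction of responding nuclei. Size tracking alone does not establish whether the assemblies are liquid, reversible or responsible for transcriptional repression. Those claims would need photobleaching recovery, washout and functional experiments, respectively.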